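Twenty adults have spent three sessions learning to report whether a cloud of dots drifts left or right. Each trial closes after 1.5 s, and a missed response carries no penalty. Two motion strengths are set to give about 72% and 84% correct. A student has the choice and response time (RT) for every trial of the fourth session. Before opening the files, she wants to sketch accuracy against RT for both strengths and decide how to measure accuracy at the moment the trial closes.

People who have learned a response window tend to demand less evidence as it runs out, even when missing it costs nothing. Their last answers rest on almost no net evidence.

**1. What should she sketch?**

Both curves should peak early and decline gradually to roughly 50% at 1.5 s, with the easier condition falling further. She should expect very few omissions. Treating the window as a simple cutoff on a fixed-bound diffusion model gives curves that flatten above chance, which can put the endpoint about 20 percentage points too high.

**2. How should she measure the endpoint?**

For each participant and strength, she counts omissions and then fits single-trial accuracy with:

logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0)

She constrains b1 ≥ 0 to absorb premature guesses and chooses the breakpoint a by grid search, minimizing squared error. She evaluates each fit at 1.5 s and reports the group confidence interval. The slowest RT bin would overestimate the endpoint because it includes earlier responses.

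Her estimate is partly extrapolated, so she checks that the RT tail is smooth and that the same regression does not falsely reach chance on simulated fixed-bound data.

**3. What would show that her participants lowered their requirement?**

She needs a steep decline, a near-chance endpoint and rare omissions together. Drift variability also produces decline, but enough of it to approach chance produces too many omissions.

She then compares a fixed-bound model with one adding the same rising urgency signal to both accumulators, allowing drift variability in both and estimating the signal's offset and shape. Alongside BIC, she checks predicted omissions and late accuracy, since rare late trials barely affect the likelihood.

These checks matter because findings differ between labs. She should not assume this endpoint for windows that are unfamiliar, subsecond, far beyond natural RTs or often missed.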